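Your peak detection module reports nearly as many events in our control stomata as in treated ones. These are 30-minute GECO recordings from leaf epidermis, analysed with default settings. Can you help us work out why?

My first suspicion is that the default threshold is counting noise, although untreated guard cells also produce real calcium transients. To tell which, overlay the detected events on five control and five treated traces, and check a few against the movies.

If the marks sit on small jitters, tighten the detection. Use background-subtracted ΔF/F0, correct any bleaching, and start with a minimum prominence of four to five times the noise standard deviation in quiet stretches and a minimum width of two or three frames. Events that coincide across the field or with solution addition suggest movement, so register the movie or exclude those frames.

If the control peaks are large and clear, they are probably real, and the count is right. If your GECO is nuclear, check the bath, since even 20 µM CaCl2 can drive spikes in Arabidopsis guard cell nuclei. Open stomata in full buffer, then try a short baseline and treatment without added CaCl2, checking that controls quieten and treated cells still respond.

Treatment may also change peak size or duration rather than number. Look for treated peaks merging into plateaus that count as one event. In either case, compare mean ΔF/F0 or time above threshold before and after addition, since a 30-minute total can hide a brief response.

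Apply identical settings to both groups and use plants as replicates. If they still look alike, try 5 to 10 mM external CaCl2 as a positive control. A clear response there suggests your treatment has little effect under these conditions.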